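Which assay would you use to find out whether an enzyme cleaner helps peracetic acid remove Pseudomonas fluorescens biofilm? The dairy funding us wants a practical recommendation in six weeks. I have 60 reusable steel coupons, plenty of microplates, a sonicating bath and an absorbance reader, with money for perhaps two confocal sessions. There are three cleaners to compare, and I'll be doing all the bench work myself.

I'd use viable counts from biofilms grown on your steel coupons, backed by crystal violet staining. Counts measure survivors, while staining shows removal, which matters because peracetic acid can kill biofilm and leave it attached.

1. Spend two weeks establishing the model. Grow biofilms for 48 to 72 hours at about 25°C in diluted milk, and find a peracetic acid treatment giving a 2 to 3 log reduction, leaving room for improvement. Try 25 to 200 ppm for five minutes.
2. Run three independent weekly experiments comparing buffer and each cleaner, all with and without subsequent peracetic acid. Follow label conditions and rinse between steps. Add the dairy's current wash as a benchmark. Three counting and two staining coupons per condition uses 45, leaving spares for sterile milk blanks.
3. Neutralise with buffered thiosulfate and catalase, sonicate for about five minutes, vortex and drop-plate dilutions. Validate neutralisation and recovery in the pilot, and clean and autoclave coupons between runs.
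4. In week six, confirm the winner at the dairy's working sanitiser concentration, using confocal to check what remains.

Recommend a cleaner that consistently adds at least one log of reduction and lowers staining. Microplates are useful for narrowing down concentrations, but rankings on polystyrene may not hold on steel.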